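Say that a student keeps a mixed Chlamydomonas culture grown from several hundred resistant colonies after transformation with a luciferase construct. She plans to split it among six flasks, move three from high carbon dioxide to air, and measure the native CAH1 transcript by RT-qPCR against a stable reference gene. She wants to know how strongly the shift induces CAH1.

1. What is the key step? Subtract reference Cq from CAH1 Cq for each flask. Then subtract the high-carbon-dioxide mean from the air mean to get ΔΔCq.

2. Is the mixed culture suitable? Yes. Unscreened pools can obscure transgene mRNA differences between constructs when few clones express, which varies by laboratory. CAH1 is native, and the treatment reaches every cell, so luciferase expression is irrelevant.

3. What would a ΔΔCq of −5 mean? The fold change is 2^(−ΔΔCq), so she should report about 32-fold induction.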